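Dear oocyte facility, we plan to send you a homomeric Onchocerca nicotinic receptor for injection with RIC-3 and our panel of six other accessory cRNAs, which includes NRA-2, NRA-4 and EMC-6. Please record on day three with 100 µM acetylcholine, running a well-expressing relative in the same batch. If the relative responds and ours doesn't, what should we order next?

Dear colleagues, poor oocytes are the usual suspect, but a responding relative would clear the batch.

We would look instead at the decision to deliver every possible remedy together. Adding something to a living system is seldom free, since it may obstruct another component or take resources from it. The fullest treatment can thus be the least effective.

In your order, seven helpers would be overproduced beside one receptor. Such pools can abolish a current that just one helper added to RIC-3 would support, probably by interfering with assembly, though the RNA load may matter. You might abandon a usable receptor with the solution already in your panel.

Your next order should therefore contain fewer proteins per oocyte. Ask for receptor plus RIC-3, and three groups that each add just one of NRA-2, NRA-4 and EMC-6. NRA-2 has the best support, though the ranking is uncertain, and it should go in without its presumed partner NRA-4. We would inject 12.5 ng of each cRNA in 50 nL and record 12 to 15 oocytes per group side by side, through day three or later. Once the leader holds up in a second batch, we can add others individually, retaining only those that raise its current.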